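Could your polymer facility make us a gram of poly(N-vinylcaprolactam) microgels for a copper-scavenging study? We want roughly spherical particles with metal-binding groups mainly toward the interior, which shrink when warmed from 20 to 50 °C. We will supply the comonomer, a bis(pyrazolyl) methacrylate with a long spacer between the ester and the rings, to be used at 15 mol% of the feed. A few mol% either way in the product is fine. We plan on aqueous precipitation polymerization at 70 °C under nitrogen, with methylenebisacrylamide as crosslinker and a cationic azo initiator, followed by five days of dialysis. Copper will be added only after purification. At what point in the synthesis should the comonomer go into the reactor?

Think about how these particles grow. At 70 °C, poly(N-vinylcaprolactam) chains become insoluble as they lengthen, collapse into nuclei and collect polymer formed later. Crosslinking largely preserves that order, so whatever reacts first tends to end up inside.

Methacrylates generally enter growing chains much more readily than N-vinylcaprolactam does. Your long spacer keeps the bulky rings away from the double bond, so I expect ordinary methacrylate behaviour. Methylenebisacrylamide is also consumed early. A simple batch should therefore give a crosslinked, ligand-rich interior with a caprolactam-rich exterior.

Suppose we move the addition later. After a few minutes, nuclei already exist, and the ligand would build around them. After half an hour, much of the particle may have formed, favouring surface ligand or a second population of particles. A slow feed would spread it more evenly. None of these improves on the placement you want.

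The loading is the less certain part. At a few mol%, the comonomer would barely disturb nucleation. At very high levels, its hydrophobicity could produce droplets, coagulum or particles already collapsed at 20 °C. Your 15 mol% is perhaps 30% by mass, so I expect a lower, broader transition. Still, concentrating it inside should leave outer chains free to swell in the cold and shrink by 50 °C.

Copper cannot interfere with the radicals because it arrives after purification. The pyrazoles are weak bases, so near neutral pH they should not become charged and seek the surface, while the cationic initiator fragments help stabilize the particles. Incomplete caprolactam conversion may enrich the product in ligand, but your tolerance allows some of that.

I would put all the comonomer in at the start, stirring it thoroughly with the N-vinylcaprolactam and crosslinker at 70 °C just before adding initiator. Run one small batch first, checking shape by electron microscopy and shrinkage by light scattering at 20 and 50 °C. I am fairly confident that this will favour the interior, and a little less sure how uniform the spheres will be.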